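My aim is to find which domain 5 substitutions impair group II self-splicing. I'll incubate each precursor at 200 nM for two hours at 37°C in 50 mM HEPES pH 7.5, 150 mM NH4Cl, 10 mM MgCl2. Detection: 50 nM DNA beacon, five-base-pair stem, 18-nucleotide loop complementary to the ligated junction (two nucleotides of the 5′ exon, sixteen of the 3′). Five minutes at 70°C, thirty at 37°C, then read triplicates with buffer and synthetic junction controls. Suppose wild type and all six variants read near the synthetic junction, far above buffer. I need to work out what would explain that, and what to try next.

I start with what a beacon normally relies on, which is that its target sequence is largely absent from everything else in the tube. Here, sixteen of its eighteen target nucleotides already sit contiguously in the precursor's 3′ exon. A sixteen-base-pair DNA–RNA duplex should easily open a five-base-pair stem at 37°C in this salt, and the 70°C step helps expose the site. With 200 nM precursor against 50 nM beacon, only a quarter of the RNA need be accessible to approach full signal, even without splicing.

Could the beacon instead bridge both exon ends across the intron? Folding does bring them together, but two extra base pairs would add little to a duplex that is already stable. I don't need bridging to explain this result.

I also consider whether all six variants really splice. Roughly 25% conversion would saturate even a specific beacon, so a two-hour endpoint could hide moderate defects. Domain 5 is central to catalysis, however, and even a dead variant should be bright with this probe. Neither buffer nor synthetic junction tests for that.

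My likeliest explanation is that the beacon is detecting the 3′ exon in spliced and unspliced RNA alike, so these readings say nothing about which substitutions impair splicing. I would first test precursor kept from splicing, such as an EDTA-treated time-zero sample or a known inactive mutant, alongside the 3′ exon alone. I expect them to be bright. I would then measure splicing time courses on a denaturing gel. For a plate assay, I would centre the loop on the junction, with about seven to nine nucleotides on each side, and verify that inactive precursor stays dark, since bridging could matter with that design. I would also quench with excess EDTA before heating and dilute samples so that product stays well below the beacon concentration.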